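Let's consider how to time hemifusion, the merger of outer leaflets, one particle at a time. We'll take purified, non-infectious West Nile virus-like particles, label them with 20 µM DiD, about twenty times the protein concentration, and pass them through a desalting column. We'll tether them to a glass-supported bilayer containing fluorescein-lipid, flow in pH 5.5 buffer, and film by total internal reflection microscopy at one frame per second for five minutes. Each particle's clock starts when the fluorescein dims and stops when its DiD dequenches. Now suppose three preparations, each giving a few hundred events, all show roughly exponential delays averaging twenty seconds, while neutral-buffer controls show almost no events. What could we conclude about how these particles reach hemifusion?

If these measurements misled you despite quiet neutral controls, the fault would have to be something that acts only after acidification and is shared by all three preparations. Labelling is the natural candidate, since self-quenching requires enough DiD to potentially alter the membrane.

To change the interpretation, though, the dye would have to create a new slowest step or remove an existing one. If your twentyfold ratio is molar, it allows at most about twenty dyes per protein, and incorporation is probably much lower because DiD aggregates in water and is lost during cleanup. The incorporated dye sits among the lipids beneath the protein shell, whereas the acid-triggered delay most likely reflects envelope proteins rearranging and assembling into trimers. A modest rate shift is possible, but a different mechanism is unlikely. You can check in the existing movies whether delay tracks the degree of dequenching, which reflects dye density better than brightness alone.

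The other blind spot is timing. Fluorescein reports acid arrival locally, removing the delivery lag, and dye escapes from such small particles quickly. An uncertainty of a frame or two could hide fast steps, but could not generate a twenty-second exponential or conceal the rise expected from several equally slow steps. The five-minute movie spans fifteen mean delays, so truncation of this population is negligible.

You could reasonably conclude that, at pH 5.5, the particles that hemifuse do so by an acid-triggered pathway dominated by one effective rate-limiting step, with a rate constant of about 0.05 per second. Other sequential steps are probably considerably faster. The exponential does not identify the slow step or show that a single protein or trimer suffices, because an assembly involving several subunits can still have one kinetic bottleneck.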